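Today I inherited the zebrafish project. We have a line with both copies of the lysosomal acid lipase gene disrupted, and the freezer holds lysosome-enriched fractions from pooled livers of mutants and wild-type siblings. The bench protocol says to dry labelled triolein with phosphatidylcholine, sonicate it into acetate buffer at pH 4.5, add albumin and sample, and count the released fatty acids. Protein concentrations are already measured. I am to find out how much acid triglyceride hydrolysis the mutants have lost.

The only phospholipid in this protocol carries no net charge. Lysosomal acid lipase (LAL) works poorly on such droplets, so I would be favouring whatever other acid lipases the fish have. Mouse liver lacking LAL can look fully active under those conditions. The evidence for such complete masking is thin, and I cannot assume it holds in fish, so I need a pilot.

I will prepare 300 µM triolein twice, once with 45 µM phosphatidylcholine and once with a quarter of that phospholipid, by moles, replaced by negatively charged phosphatidylinositol. This substitution matters most. Each fraction will go onto both substrates for an hour, with protein, temperature and detergent matched.

I will also run vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Vehicle minus Lalistat will estimate LAL, and should be near zero in true nulls. Orlistat should suppress most hydrolysis in either genotype.

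If phosphatidylinositol pulls the genotypes apart, I will measure the deficiency with it and save the inherited recipe for investigating the remaining enzymes.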